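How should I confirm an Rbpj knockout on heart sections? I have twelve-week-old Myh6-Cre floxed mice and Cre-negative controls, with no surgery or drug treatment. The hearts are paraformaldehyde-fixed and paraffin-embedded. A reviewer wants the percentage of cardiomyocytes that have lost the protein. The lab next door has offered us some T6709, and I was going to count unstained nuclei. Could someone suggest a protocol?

**Accepted answer:** Get a total-RBPJ antibody, such as rabbit monoclonal D10A4 from Cell Signaling, also sold as anti-RBPSUH. On sections, T6709 behaves as a readout of Notch activation. Your untreated controls contain RBPJ but will probably look as empty as your knockouts, which would inflate your count. Don't expect amplification to rescue that.

Perform heat retrieval at pH 9 and block with 5% BSA. Incubate overnight at 4°C with D10A4 at 1:300 and mouse anti-α-actinin, then apply secondaries for an hour at room temperature. Include wheat germ agglutinin and DAPI so you can tell which nuclei belong to myocytes.

Control myocyte nuclei should stain clearly, as should non-myocytes in the knockouts. Once they do, divide the positive fraction of myocyte nuclei in knockouts by that in controls, subtract from one, and report the answer as a percentage.

The evidence for the clone difference is qualitative and mostly chromogenic, and not every lab agrees. Check it by running the borrowed aliquot beside D10A4 on adjacent control sections.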